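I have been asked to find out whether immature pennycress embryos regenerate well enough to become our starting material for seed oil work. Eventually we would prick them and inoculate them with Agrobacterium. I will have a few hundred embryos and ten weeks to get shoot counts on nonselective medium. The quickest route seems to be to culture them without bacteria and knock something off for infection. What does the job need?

That deduction assumes inoculation costs shoots. It usually does, but immature Cam139 camelina embryos that are pricked and given LBA4404/pSB1 make more than double the shoots of those only pricked, when grown unselected. That is not established for pennycress, so I must measure it or risk discarding a good explant.

I will borrow the camelina conditions as a starting point, with replicate dishes in three groups: pricked only, pricked and inoculated, and pricked and mock-inoculated. The mock gets identical media and handling without bacteria.

After three days of pre-culture, I will prick each hypocotyl three to five times with a 0.3 mm needle. Inoculation follows immediately, at OD600 0.3 under a 450 mbar vacuum for three minutes, and then come 48 hours of dark co-cultivation at 21°C. Both media need 150 µM acetosyringone. All groups then regenerate on 150 mg/L Timentin without hygromycin, and at ten weeks I divide shoots by starting embryos.

Even in camelina the cause is unsettled, which is why the mock is useful. A gain of live over mock belongs to the bacteria, and a gain of mock over pricking belongs to media or handling. I will ignore gaps within the scatter between dishes. If live inoculation fails to beat pricking alone, I should expect no boost.

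More shoots need not mean more transgenic plants. For that figure I need a separate batch on hygromycin, starting with 50 mg/L for two weeks and 25 mg/L for two more. I will root without selection and screen every survivor, since in camelina selection through rooting leaves few or no transgenics, and most survivors are escapes. Its yield of about one per ten embryos may not carry over.

Whichever way the comparison goes, I will judge pennycress on the live-inoculated dishes and size our transformations from the selected batch.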